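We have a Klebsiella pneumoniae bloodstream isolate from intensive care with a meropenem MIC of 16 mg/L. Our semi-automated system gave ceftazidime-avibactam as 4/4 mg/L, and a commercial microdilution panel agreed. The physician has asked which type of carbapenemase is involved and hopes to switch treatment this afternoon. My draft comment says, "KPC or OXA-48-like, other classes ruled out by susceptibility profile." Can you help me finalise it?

Change it to "KPC, OXA-48-like, or ESBL/AmpC with porin loss favoured; metallo-β-lactamase (MBL) less likely, not excluded." MBLs require zinc, and both your panels may contain too little for some producers to register as resistant. Their agreement therefore cannot settle the class.

Most importantly, get a rapid PCR or lateral flow result for NDM, VIM and IMP before the switch. If any is present, phone the physician and mark the susceptible result unreliable. Whether such infections respond to the drug remains uncertain.

After a positive result, or if you lack those assays, check activity. Incubate a 10 µg meropenem disk for four hours in each of two broth suspensions of the isolate, one containing 5 mM EDTA. Transfer the disks to a susceptible E. coli lawn overnight. Provided the plain suspension shows carbapenemase activity, a zone at least 5 mm wider with EDTA indicates an MBL. An accompanying serine carbapenemase can mask that difference. If you find a gene without activity, sequence it, since it may be truncated. Suspect zinc only once the enzyme proves active.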